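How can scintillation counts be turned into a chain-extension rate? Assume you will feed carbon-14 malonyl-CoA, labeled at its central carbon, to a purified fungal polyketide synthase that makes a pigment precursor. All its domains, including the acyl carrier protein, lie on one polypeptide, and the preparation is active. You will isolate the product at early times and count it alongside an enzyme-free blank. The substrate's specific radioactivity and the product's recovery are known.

Counts reflect extension only if the carrier supports product formation. With separated domains of the duck synthase ApPKS, the native carrier gives no detectable product, although *Escherichia coli*'s does. Your synthase is whole and active, so its carrier already meets that condition.

Each extension retains malonyl's central carbon. Thus, n moles of extensions give blank-corrected radioactivity D = nSf, where S is the substrate's radioactivity per mole and f is fractional recovery. Dividing by time t and moles of enzyme E gives the rate, D/(SftE). Correct for counting efficiency and apply this to your enzyme as it stands.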